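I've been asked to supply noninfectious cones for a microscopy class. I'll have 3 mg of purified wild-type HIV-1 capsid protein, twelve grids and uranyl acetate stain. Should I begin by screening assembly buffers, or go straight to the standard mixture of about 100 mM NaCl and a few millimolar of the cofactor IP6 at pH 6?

Even that much salt far outnumbers the protein, and sheer quantity can turn a mild side effect into a block. Iodixanol, added to collagen for clearer imaging, stops it from assembling into a gel.

Could salt do that here? It would take a susceptible protein. HIV-2 capsid protein can be one, failing even in 3 M NaCl with IP6 but assembling in minutes in 1 M glutamate. It also needs pH 7.0 for cones and tubes rather than spheres. Accounts conflict, so with that protein I'd check both salts.

Mine is HIV-1, however, the very protein for which this recipe gives cones. I'll skip the screen, assemble in NaCl with IP6 at pH 6, and stain as usual.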